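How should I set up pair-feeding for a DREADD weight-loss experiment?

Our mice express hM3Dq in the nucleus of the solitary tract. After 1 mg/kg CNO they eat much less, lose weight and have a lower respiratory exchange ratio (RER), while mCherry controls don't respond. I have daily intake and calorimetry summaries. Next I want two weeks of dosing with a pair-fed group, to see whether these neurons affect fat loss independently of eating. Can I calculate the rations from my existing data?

Best answer: The usual design copies the treated animals' intake, but yours may be the intake of cold, metabolically suppressed mice. At 1 mg/kg, CNO can drive brainstem neurons hard enough to cause a torpor-like state, which lowers both feeding and RER. Your pair-fed comparison would inherit that effect. The mCherry controls cannot exclude it, because it comes from the activated neurons.

Settle the dose before the rations. In acclimated mice, compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. Take body temperature before injection and at 2 and 24 hours. Plot energy expenditure hourly, since a short dip disappears in daily summaries.

Choose the lowest dose that reduces eating while sparing both temperature and expenditure. That may be about 0.03 mg/kg, although the evidence for this figure is narrow and your own titration must decide. Measure intake at that dose to set the rations, and keep monitoring during repeated dosing. If eating only falls when metabolism does, report the effects together.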